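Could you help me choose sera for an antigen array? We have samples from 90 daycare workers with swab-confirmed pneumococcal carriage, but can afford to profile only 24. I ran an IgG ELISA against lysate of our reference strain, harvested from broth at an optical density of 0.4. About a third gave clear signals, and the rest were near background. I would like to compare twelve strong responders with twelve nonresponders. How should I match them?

Confirm the nonresponders before matching anyone. Pneumococci colonize as aggregates and biofilms, whose proteins differ from those of mid-log cells. Your coating may therefore miss much of the antibody that carriage induced.

First check by crystal violet staining that your strain forms good biofilms. A poor former adds little signal, so bring in a strong one if needed. Dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract and leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂. Wash twice with PBS and collect the adherent layer. Lyse it exactly as you lyse a parallel mid-log culture, and coat each at 2 µg/mL with low, equal detergent.

Retest all 90 sera and your negative controls on both, titrating around 1:1,000. Report both background-corrected signals and the biofilm-to-broth ratio, which is unreliable when broth signal nears background.

Choose your low group from people who stay low on both coatings, then match on age and carriage density. Human evidence is limited and no conversion factor exists, so rescaling the old readings cannot replace retesting.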